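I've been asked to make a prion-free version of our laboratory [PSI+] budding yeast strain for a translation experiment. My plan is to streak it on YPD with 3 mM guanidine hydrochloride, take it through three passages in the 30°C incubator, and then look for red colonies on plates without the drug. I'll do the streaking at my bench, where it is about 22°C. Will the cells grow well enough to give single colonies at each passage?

The growth trouble I associate with this dose arises when laboratory yeast has to form colonies on rich agar at about 22°C, where even wild type is inhibited. My plates only visit the bench for streaking. They do their growing at 30°C, where 3 mM guanidine barely affects growth, so that problem doesn't arise and the standard curing procedure suits the job. I'll pour the plates, do the three passages at 30°C, and pick red colonies from the drug-free plates as planned.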